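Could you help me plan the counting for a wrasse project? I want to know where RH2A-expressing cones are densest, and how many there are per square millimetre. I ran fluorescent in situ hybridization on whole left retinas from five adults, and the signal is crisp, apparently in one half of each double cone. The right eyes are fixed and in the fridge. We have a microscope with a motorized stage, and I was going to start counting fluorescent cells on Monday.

A map of those fluorescent cells could give densities that are too low and a peak in the wrong place. Hybridization appears to strip photoreceptors away in patches, while the survivors still label crisply. Neither extra sampling nor shrinkage correction brings them back. Let the left retinas tell you which cones express RH2A, and take your densities from the unhybridized right retinas.

1. Compare fluorescence with brightfield throughout each left retina. In intact patches, record the labelled cone type and the number of positive members per pair.

2. Flatten each right retina with the photoreceptors up, keeping track of orientation in both eyes.

3. Run an optical fractionator over about 200 systematic random sites, recording single cones and double-cone pairs separately by shape. Aim for a coefficient of error below 0.1, and tighten the grid around peaks.

4. Divide each count by the frame area in mm². If virtually all pairs have one positive member, RH2A density equals pair density. Counting both members would double your answer.

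5. If only some pairs are positive, you can multiply pair density by the mean positive members per intact pair in the matching left-eye region. This extension is untested, and assumes mirror-image eyes and truly negative unlabelled cells.

6. Smooth with a Gaussian kernel matched to your grid spacing, then read off the peak's height and position.

7. Check that any square mosaic gives about two pairs per single cone. Then divide labelled by morphological density in each region. With expression in every pair, ratios below one suggest loss or failed labelling, though shrinkage can hide both. Examine dips in brightfield. Evidence for the shortfall is limited and there is no general correction factor, so this check matters.

Should RH2A prove confined to a local subset of identical-looking cones, map the label itself, confirm the pattern across your fish, and report those densities as probable underestimates.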